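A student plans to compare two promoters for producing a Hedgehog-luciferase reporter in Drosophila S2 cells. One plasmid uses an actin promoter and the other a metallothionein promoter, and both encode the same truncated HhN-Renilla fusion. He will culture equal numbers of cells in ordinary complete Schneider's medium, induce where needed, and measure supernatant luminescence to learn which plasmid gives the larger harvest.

When does ordinary medium reduce a Hedgehog reporter's yield?

It does so when S2 cells overexpress the full-length fusion, whose self-cleavage is limited by cholesterol. Adding concentrate then increases cleavage and secretion, and all compared constructs should receive the same dose.

Does that apply to either plasmid?

It does not, because both encode HhN. This form needs no self-cleavage, and the concentrate does not increase its secretion.

How should he proceed?

He should use ordinary medium as planned and choose the plasmid that gives more supernatant activity.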